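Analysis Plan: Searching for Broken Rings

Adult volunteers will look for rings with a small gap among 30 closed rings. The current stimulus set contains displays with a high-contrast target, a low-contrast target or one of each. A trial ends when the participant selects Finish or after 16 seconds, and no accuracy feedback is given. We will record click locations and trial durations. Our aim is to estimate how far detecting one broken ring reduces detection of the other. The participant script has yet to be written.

All participant materials will leave open that a display may contain no target. Describing the set as "one or two targets" would encourage persistence up to the first find only. That would raise single-target accuracy, leave dual-target accuracy about the same, and so enlarge our estimate of subsequent search misses (SSM).

1. The script will read, "A display may have zero, one or two broken rings. Click any you see, then select Finish." We will check the consent form, practice screens and spoken briefing for implied guarantees. Finish will be available before any click, and we will add empty displays to keep the statement honest. We will not rely on brief practice feedback to correct expectations.

2. Each dual-target display will yield two single-target versions, made by closing the gap in one target or the other. The three versions will appear in separate blocks.

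3. For each participant, we will compute SSM = H × L − B. H and L are the hit rates for lone high-contrast and low-contrast targets, and B is the proportion of dual-target trials on which both are found. The product represents independent detection.

4. A pilot will compare total search time on single-target misses and hits, with timeouts entered as 16 seconds. Similar durations will indicate willingness to stop without a find. Much longer misses, misses occurring mainly by timeout, or frequent false clicks will prompt a review of the script and interface.

5. We will report the instructions verbatim and present H, L and B alongside SSM. Any difference from other studies will be traced to its component, and a baseline shift alone will not be read as worse second-target detection.

The estimate will still reflect the expectations our wording creates. Evidence on the size of the wording effect is limited, so we will apply no numerical correction across studies.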